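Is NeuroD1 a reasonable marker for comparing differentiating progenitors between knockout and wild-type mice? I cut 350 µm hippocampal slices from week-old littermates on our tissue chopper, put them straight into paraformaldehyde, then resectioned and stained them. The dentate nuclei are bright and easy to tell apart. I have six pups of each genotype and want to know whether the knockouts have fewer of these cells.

Count NeuroD1-positive nuclei at matched dentate levels, blind to genotype. Divide by the area sampled, average within each pup, and compare genotypes with pups as the replicates.

NeuroD1 becomes misleading when its bulk mRNA is used to follow slices kept in culture. There it can remain steady for two weeks despite a roughly 90% loss of granule cell production, and DCX or Hes5 tracks untreated cultures better. Your slices went directly into fixative, so they show the cells as they were in the animal. The usual interpretation holds, and you can go ahead.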